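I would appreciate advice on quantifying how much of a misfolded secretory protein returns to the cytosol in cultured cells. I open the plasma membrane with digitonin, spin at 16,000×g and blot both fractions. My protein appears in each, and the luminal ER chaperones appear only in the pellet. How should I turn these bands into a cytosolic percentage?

You need another separation first. Transport vesicles remain in that supernatant, and ER chaperones are poor reporters of them, so your band only sets a ceiling on the free protein released.

Spin it at 100,000×g for 30 minutes at 4°C and check that the vesicle marker ERGIC-53 is gone. Confirm that detergent-free trypsin destroys the remaining substrate, using added Triton X-100 as a digestibility control. Then express the cleared signal as a percentage of itself plus both pellets, matching cell equivalents. The correction varies widely and is thinly documented, so measure yours.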